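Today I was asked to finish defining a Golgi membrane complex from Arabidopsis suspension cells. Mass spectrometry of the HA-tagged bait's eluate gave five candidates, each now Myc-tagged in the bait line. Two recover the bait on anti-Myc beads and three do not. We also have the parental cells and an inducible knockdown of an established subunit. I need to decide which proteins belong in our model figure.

Drawing only the two reciprocal partners could leave out most of the real ones. Genuine subunits can precipitate one way only, perhaps because a tag is buried or the complex dissociates during capture. Native co-migration should lead my decision.

1. I'll solubilize crude membranes mildly and find conditions giving a sharp bait band on native PAGE. Then I'll run the candidates alongside and blot for HA and Myc. If the bait complex cannot survive the gel, this approach is unusable.

2. Parental cells go on both blots. Anti-HA can recognize a large unrelated species that I could mistake for my complex.

3. I'll repeat the immunoprecipitations both ways with negative controls, loading about 1% of input, 3–10% of eluate for the captured protein and the rest for its partner.

4. Any candidate lacking a native band gets a detergent dilution series, blotted for it and the bait. The usual 1–2% dodecyl maltoside can strip a subunit while the bait band stays sharp. The threshold is disputed, so I'll go down to 0.08% or below. Only if the band stays absent will I consider tagging the other terminus.

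5. I'll accept proteins that reproducibly co-migrate and specifically co-precipitate in either direction. Co-migration alone is provisional. Co-precipitation alone, after the titration, means association, as bystanders such as ribosomal proteins can follow a bait.

6. For doubtful cases, I'll induce the knockdown and look for a lost native band or reduced abundance. I need native and denaturing blots, since a protein can leave the complex without its total level changing.

Neither unexpected localization nor unchanged complex migration after deleting a candidate will count as a veto. A tightly bound client could still pass my criteria. Other labs have had mixed results, so I'll first see how our established subunit fares in these tests.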